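A plant pathologist would naturally assume that a fungal protein is irrelevant if pairing it with an immune receptor does nothing. But some such proteins suppress the cell death set off by a separate fungal trigger. With no trigger present there is nothing to suppress, and their activity appears only when all three are combined.

In general, a test cannot reveal a response if it lacks the thing responded to.

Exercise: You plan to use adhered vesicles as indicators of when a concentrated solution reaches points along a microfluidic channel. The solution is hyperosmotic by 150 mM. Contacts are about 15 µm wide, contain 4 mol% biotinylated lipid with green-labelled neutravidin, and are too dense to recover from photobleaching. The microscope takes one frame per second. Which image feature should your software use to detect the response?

The only mobility information comes from bonds with no force on them. The cases match in reasoning, though not in mechanism:

| Part | Plant assay | Vesicle contact |
|---|---|---|
| Incomplete test | Candidate with receptor alone | Bleaching at rest |
| Missing input | Trigger | Stretching by blisters |
| Hidden ability | Suppression | Sideways bond movement |

If you assumed that bonds must break in place, you would expect uniform green and dismiss a clear signal.

In fact, stretched bonds are driven much harder than diffusing ones, and blisters displace them intact. Have the software detect newly opened dark holes. Crowding makes these small and peripheral, so search a band just inside the contact's edge, letting it follow the expanding outline. Avoid relying on total brightness, which should change little. Validate the detector on a few vesicles with a separate lipid dye, confirming from the first seconds that holes coincide with domes while the background-subtracted linker total holds steady.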